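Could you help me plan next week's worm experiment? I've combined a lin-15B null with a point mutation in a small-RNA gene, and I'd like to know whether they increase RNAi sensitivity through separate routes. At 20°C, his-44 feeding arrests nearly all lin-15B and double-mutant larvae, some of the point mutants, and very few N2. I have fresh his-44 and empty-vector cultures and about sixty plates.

Begin by weakening the food only slightly. Since N2 mostly escapes, lin-15B may be just over the arrest threshold, and two parts RNAi to one part vector might release most larvae. The customary half, quarter and tenth could all be too weak to separate your strains.

First, equalize culture densities and try lin-15B on 100%, 85%, 75%, 67% and 50% his-44 culture by volume, with the double alongside. That window is borrowed from scant cel-1 evidence, so don't skip this check.

Take the strongest mixture at which about 5–20% of lin-15B arrest. You only need room above the baseline. If arrest vanishes between two mixtures, look at the double on the weaker one or split the interval. Move below half strength only if arrest remains common there.

Next, test both singles and the double on plates seeded together, with vector controls for each. Stay at 20°C, because heat alone can arrest lin-15B. Readjust if everything arrests or everything grows, and verify enhancement using myo-2.

Before claiming separate pathways, establish that your point mutation is also null.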